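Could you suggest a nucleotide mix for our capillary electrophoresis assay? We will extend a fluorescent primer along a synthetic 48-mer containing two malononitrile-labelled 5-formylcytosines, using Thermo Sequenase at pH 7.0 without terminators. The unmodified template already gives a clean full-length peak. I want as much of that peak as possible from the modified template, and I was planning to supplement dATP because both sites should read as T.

Opposite this adduct at pH 7.0, Thermo Sequenase inserts either A or G, and A insertion makes it pause. Supplementing dATP would therefore move signal into short peaks, whichever instrument separates them.

Make dGTP four times as concentrated as dATP:

1. Prepare 10 µL containing 150 µM dGTP, 37.5 µM dATP, 75 µM dCTP and 75 µM dTTP, with 3 pmol primer, 4 pmol template and 2 U enzyme.
2. Hold it at 60 °C for two hours, since insertion at the adducts is slow.
3. Desalt and dilute for injection, then compare the peaks near each adduct with the full-length peak.
4. If the short peaks remain large, reduce dATP relative to dGTP again. Run your unmodified template alongside to reveal stops caused by too little dATP.

Expect some residual pausing. These conditions have only qualitative support on short synthetic DNA, so check the benefit on your instrument against an equal-dNTP reaction. Do not carry the mix into a C-to-T conversion assay, which needs A insertion for its signal.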